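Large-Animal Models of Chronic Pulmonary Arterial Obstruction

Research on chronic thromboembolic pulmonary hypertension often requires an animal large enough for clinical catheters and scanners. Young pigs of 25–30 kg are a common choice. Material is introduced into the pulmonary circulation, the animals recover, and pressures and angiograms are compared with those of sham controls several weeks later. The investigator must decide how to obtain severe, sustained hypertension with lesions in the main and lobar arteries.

Cut the embolic material long: use 15 cm strands of sterile size 0 silk. These form durable proximal plugs, probably by tangling, and need no accompanying clot, beads or drugs. By contrast, clot dissolves, while microspheres lodge distally and give only mild hypertension even when mixed with short silk.

Under anesthesia, with room-air ventilation and normal carbon dioxide, flush strands individually through a long 6 Fr sheath using a 10 mL saline syringe. Record pressure throughout. A session generally takes 15–30 strands. Embolize the left, right and left sides at weekly intervals, preserving the right cranial lobe branch.

Halt successive sessions when mean pulmonary pressure rises above 40, 45 and 50 mmHg. Halt earlier if output declines, mean systemic pressure falls below 60 mmHg or the artery is fully occluded. Fatal right ventricular failure remains possible.

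Expect a mean near 50 mmHg four weeks after finishing, with a compensated ventricle. The evidence is sparse and the length is not proven optimal, so verify pressure and plug location in a pilot.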